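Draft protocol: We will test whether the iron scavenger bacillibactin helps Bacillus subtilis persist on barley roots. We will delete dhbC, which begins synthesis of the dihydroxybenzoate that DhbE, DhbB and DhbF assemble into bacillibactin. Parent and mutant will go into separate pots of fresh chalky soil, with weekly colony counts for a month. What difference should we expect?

Comments: The design removes an opening step and scores a distant outcome. Wherever a detour exists, such designs understate the pathway's importance. In animal cells, for example, proteins can leave the Golgi at normal speed despite a sorting defect, because they escape through other carriers.

Various soil bacteria release dihydroxybenzoate, and your mutant keeps its assembly enzymes. Counts could therefore match even if bacillibactin matters. Whether this soil supplies enough is unknown, but an early deletion alone cannot establish that the product is absent.

1. Add an in-frame dhbF deletion in the same parent to the pot experiment.
2. Grow all three strains in low-iron medium with and without a noninhibitory dose of dihydroxybenzoate. Include solvent and cell-free controls, and measure bacillibactin itself by HPLC.
3. Complement dhbF to confirm any defect.
4. Infer probable use of external precursor if only the dhbF mutant persists poorly, and feeding restores production in the dhbC mutant but not the dhbF mutant.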